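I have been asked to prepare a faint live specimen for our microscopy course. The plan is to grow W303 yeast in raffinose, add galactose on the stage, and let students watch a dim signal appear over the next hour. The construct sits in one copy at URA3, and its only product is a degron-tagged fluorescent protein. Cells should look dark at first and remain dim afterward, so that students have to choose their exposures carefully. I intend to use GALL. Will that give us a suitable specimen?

The brightness of a cell depends on both how quickly it makes a fluorescent protein and how long that protein lasts. A trickle of synthesis can build a visible pool of a stable protein while leaving too little of a short-lived one to see.

That matters because GALL, for all its weakness in galactose, has a higher basal output in raffinose than full-length GAL1 does. If I were holding back a recombinase or a stable protein until the sugar change, I would use one copy of GAL1. If I were ranking promoters by tightness, I would need a reporter without a degron, measured in the pre-induction medium, since a degron would hide the very thing I wanted to compare.

Here, though, the degron-tagged reporter is the entire product. It is not standing in for some other protein that could accumulate or do lasting damage. With such a reporter, GALL's raffinose leak stays below detection, and an undetectable starting signal is all that the class needs. Its roughly 50-fold lower induced output is also just what I want for a faint specimen.

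My preparation can therefore be the ordinary one.

1. I will confirm the single integration and keep the stock on glucose.
2. Before the class, I will grow the reporter strain and its reporter-free parent to log phase in raffinose.
3. Students will image both with identical settings to get starting values.
4. They will add galactose to both and take frames for an hour, subtracting the parent's autofluorescence from the reporter signal.

GALL output fluctuates within cells, which is acceptable for an exercise in exposure. It also falls off after about ninety minutes of induction, but we will have finished by then, and each group can start with a fresh sample. I am going ahead with GALL.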